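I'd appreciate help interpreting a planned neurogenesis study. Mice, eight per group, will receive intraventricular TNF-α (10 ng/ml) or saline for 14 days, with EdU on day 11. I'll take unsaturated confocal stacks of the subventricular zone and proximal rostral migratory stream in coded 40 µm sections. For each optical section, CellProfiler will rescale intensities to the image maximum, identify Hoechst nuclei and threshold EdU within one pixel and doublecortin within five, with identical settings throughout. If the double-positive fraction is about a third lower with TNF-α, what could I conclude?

Let's walk through what touches this tissue. The cannula injures it, EdU can stress dividing cells, and fixation and click reagents can weaken staining, but both groups share these. Tubing may adsorb TNF-α, which would shrink an effect.

Next, Hoechst segmentation can merge crowded nuclei, and our five-pixel margin can borrow a neighbour's doublecortin. To create this difference, those errors would have to remove one positive in three selectively after TNF-α. That would take a marked change in packing, and requiring nuclear EdU limits the damage.

Rescaling makes each threshold depend on the brightest object. However, these regions usually contain bright cells in both groups, and sparse planes would have their background amplified, tending to hide a decrease. Hand-counting a few raw stacks would check both steps.

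Finally, TNF-α could recruit inflammatory cells into our denominator, but dilution alone would require 50% more nuclei, which should be conspicuous.

We can reasonably conclude that TNF-α lowers the proportion of newly generated neuroblasts in these regions by about a third, consistent with suppressed neurogenesis. With a three-day chase, we cannot yet say whether proliferation, differentiation, survival or migration changed.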